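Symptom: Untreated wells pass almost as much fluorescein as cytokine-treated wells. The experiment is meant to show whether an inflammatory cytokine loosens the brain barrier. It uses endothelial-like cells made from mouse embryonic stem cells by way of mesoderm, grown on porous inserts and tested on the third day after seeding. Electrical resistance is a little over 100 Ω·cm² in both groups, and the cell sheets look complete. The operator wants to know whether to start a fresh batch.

The likely cause is that the barrier has not finished forming, which leaves little for the cytokine to loosen. Low readings are normal on day 3. These cells tighten over about a week, unlike the many human models that are ready at 48 hours.

Keep any unused inserts and feed them daily with medium containing 10 µM retinoic acid. Each day, subtract the resistance of a blank insert and multiply by membrane area. Expect the value to more than double and then level off around 350–400 Ω·cm². Add the cytokine only then, typically on day 7, and finish the fluorescein measurement by day 10. Keep untreated controls of the same age.

If resistance is still low after a week, check the retinoic acid, without which it stays around 100 or below. Then check the coating. Collagen IV (80 µg/mL) with fibronectin (20 µg/mL) should give about twice the resistance of laminin-511.

These expectations come from a single line, so chart a full time course for yours.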